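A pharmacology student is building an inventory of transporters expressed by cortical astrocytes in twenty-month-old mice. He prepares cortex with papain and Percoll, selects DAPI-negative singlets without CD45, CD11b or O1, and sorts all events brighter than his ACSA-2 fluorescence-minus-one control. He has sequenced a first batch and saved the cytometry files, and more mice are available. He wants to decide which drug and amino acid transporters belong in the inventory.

**Question 1. How does RNA get into these libraries?**

Every sorted event contributes whatever RNA it holds. Dissociation produces intact cells along with torn processes and vascular material. A fragment with no nucleus can be scored as a live singlet, so the poor survival of adult neurons does not keep their transcripts out. His exclusions remove immune cells and oligodendrocytes only. The remaining positive events include ACSA-2-high astrocytes and an intermediate population that carries neuronal and endothelial RNA. Attached astrocyte membrane might explain its dim staining, although that is unproven. His inventory could therefore include transporters from synapses and vessel walls.

**Question 2. How should he sort the remaining mice?**

The essential change is to collect the high population alone. He should keep his upstream gates, draw separate high and intermediate regions, and examine each on forward versus side scatter, where their distinct patterns help position the border. Next he should run pilot qPCR on unsorted cells, high events and both populations combined. If Snap25, Syt1, Pecam1 or Tie1 remains poorly depleted in the high sample, he should tighten the border. He can then use those criteria for every mouse. Such a gate can leave both contaminating signals very low without a CD31 antibody.

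The pilot matters because the rule comes from sparse marker evidence in adult whole brain. Aged cortex may stain differently, and some real astrocytes may be dim.

**Question 3. How should he judge the old and new libraries?**

He should compare log2 transcripts per million for astrocytes (Aldh1l1, Slc1a2, Aqp4), neurons (Tubb3, Snap25, Syt1), endothelium (Pecam1, Tie1) and other neighbors (Mog, Pdgfra, Pdgfrb). Only the first panel should be high. For each old sample, he should also divide intermediate events by all collected events. Any transporter that rises with this fraction and with contaminant markers needs independent confirmation, such as in situ hybridization, before he lists it.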